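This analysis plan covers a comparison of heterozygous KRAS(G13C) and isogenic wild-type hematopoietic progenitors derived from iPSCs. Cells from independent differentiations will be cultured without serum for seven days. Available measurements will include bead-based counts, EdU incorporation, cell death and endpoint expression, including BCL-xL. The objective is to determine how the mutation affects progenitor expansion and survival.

We will estimate the genotype effect separately for each cytokine condition. We expect superior mutant cycling and survival in SCF plus FLT3L, but inferior yield wherever IL-3 is included. Using one medium or pooling media would conceal this change of sign.

Equal numbers of sorted lineage-negative CD34+CD43+ cells will receive single cytokines, SCF plus FLT3L with and without IL-3, or SCF, TPO, FLT3L and IL-3 together.

Yield will equal viable events × beads added / bead events. The primary contrast will be the change in the mutant-to-wild-type yield ratio on adding IL-3 to SCF plus FLT3L, paired within each differentiation. Reversal requires that the ratio cross one.

EdU and death assays, with dying cells included, will be checked against the yields. Expression will be compared after culture within each donor. Elevated BCL-xL will not count as improved population survival, since only surviving cells contribute to it.

Existing support is limited and inconsistent across laboratories. We will check the direction in every donor and retest it before drawing conclusions about primary cells, other alleles or behavior in vivo.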